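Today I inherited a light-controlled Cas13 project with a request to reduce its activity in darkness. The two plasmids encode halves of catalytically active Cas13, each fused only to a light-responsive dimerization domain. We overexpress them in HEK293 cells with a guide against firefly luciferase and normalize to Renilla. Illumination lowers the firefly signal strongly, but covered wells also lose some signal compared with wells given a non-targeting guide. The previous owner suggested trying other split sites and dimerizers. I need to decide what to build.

Dark activity in split Cas13 makes me think of the RNA editors, where one half carries an intact ADAR2 deaminase. An overexpressed hyperactive deaminase can edit a reporter without a guide or reassembly, so there I would compare deaminase variants early. These constructs carry only dimerization domains. There is no always-active enzyme attached, and cleavage depends on the Cas13 halves coming together. Dark reassembly is the natural explanation, and I will follow the suggestion I was left.

1. I will check that the covered plates really stay dark, including during medium changes, because stray light would activate the dimerizer.
2. I will build a small panel of alternative split sites with the current dimerizer, plus the current split site with weaker-binding dimerizers. Separating the changes will tell me which one helps.
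3. I will transfect each pair with the targeting or non-targeting guide on duplicate plates, one lit and one covered. I will use replicate wells and equal total DNA, and include the original pair and full-length Cas13 as references.
4. I will divide firefly by Renilla in every well. For each lighting condition, knockdown is one minus the targeting-guide ratio divided by the non-targeting-guide ratio. I will also inspect raw Renilla values, because active Cas13 can degrade bystander RNA and distort normalization.
5. I will choose the pair with the least dark knockdown that still gives enough knockdown in light. A blot will show whether an apparently tight pair is simply poorly expressed.
6. If some leak remains, I will titrate both plasmids downward, since lower concentrations should reduce spontaneous association. I will need to measure how much induced activity that costs.
7. I will confirm the final pair by RT-qPCR of the firefly transcript in lit and covered cells.

I cannot predict which split site will work best, so I will start cloning the panel tomorrow.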